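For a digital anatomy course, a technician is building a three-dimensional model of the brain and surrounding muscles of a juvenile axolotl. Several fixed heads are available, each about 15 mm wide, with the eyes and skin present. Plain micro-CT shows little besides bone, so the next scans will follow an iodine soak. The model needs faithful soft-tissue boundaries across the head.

Extract both lenses from a trial head before soaking it, using tiny incisions at the corneal edge and sparing the eye cups. The reasoning starts with uptake: fish lenses concentrate iodine, concentrated iodine strips low-energy photons from the beam, and reconstruction turns that hardening into streaks and false shadows. Removing the absorbers therefore removes those false boundaries.

In small fish, regularly renewed stain penetrates to the brain in days without opening the skull. The evidence is limited and comes from fish, so check penetration with repeated scans and compare streaking against an intact axolotl head.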